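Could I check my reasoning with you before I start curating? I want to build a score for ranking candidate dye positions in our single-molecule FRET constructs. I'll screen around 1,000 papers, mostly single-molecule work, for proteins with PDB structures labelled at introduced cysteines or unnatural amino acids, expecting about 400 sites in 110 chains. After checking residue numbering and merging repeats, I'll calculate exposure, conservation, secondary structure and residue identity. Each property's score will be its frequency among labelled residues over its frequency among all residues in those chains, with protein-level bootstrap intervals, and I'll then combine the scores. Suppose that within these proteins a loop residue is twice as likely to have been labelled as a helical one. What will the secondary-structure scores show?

I start with what the ratio measures. A class's frequency among labelled residues, divided by its frequency among all residues, equals its labelling probability divided by the overall labelling probability. That overall probability cancels when I compare two classes, so twice the chance of labelling gives twice the score.

I do wonder whether proteins chosen for these studies are structurally unusual. They probably favour soluble, well-behaved proteins with interesting motions. But the background comes from those same chains, so an excess of helix is already accounted for. To distort the ratio substantially, heavily labelled chains would need a very different composition from lightly labelled ones. With about 400 sites across 110 chains, I expect that effect to be modest, and the protein-level bootstrap will reflect dependence on a few proteins.

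I also note that loops tend to be exposed and poorly conserved. Multiplying those scores could count one preference more than once, which matters for the combined ranking but leaves the secondary-structure scores unchanged.

So I expect your reasoning to hold, with loops scoring above one, helices below one, and a ratio near two. As a rough illustration, if the chains are 40% loop, 40% helix and 20% strand, and strands are labelled as often as helices, loops will score about 1.4 and helices about 0.7. That corresponds to around 230 loop sites and 115 helical sites, giving an interval on the ratio of roughly 1.6 to 2.5, somewhat wider with clustering by protein. The difference should be clearly resolved. I would read it as a preference in what researchers chose and published, which is a useful guide for ranking sites, though not a measured doubling of labelling success.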